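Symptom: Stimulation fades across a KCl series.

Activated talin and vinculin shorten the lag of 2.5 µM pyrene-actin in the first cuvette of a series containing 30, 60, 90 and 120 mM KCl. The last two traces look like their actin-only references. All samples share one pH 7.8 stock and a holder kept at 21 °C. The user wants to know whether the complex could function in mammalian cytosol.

Likely cause: The series measures salt tolerance only in a cool, alkaline solution. Screening by KCl weakens binding, but the point at which nucleation fails also depends on how readily actin assembles. Warm, neutral conditions favor assembly and can support strong activity at a salt level that otherwise abolishes it.

Remedy: Move to 100 mM KCl, 37 °C and pH 7.0 simultaneously. The separate contributions of temperature and pH are unknown, so do not settle for changing one. Titrate the buffer at 37 °C, consider MOPS because it drifts less than Tris, and prewarm the mixture. Reduce the actin if its lag becomes unmeasurable. Calculate fold stimulation as the sample's steepest slope over that of identically treated actin, including each protein singly.

Keep a reaction at 25 mM KCl, 20 °C and pH 7.8 in every session to show that the day's aliquots are active.

Follow-up: Once stimulation returns, increase KCl toward 150 mM to locate the real limit. Confirm new filaments by TIRF microscopy, and retest with profilin, a strong suppressor of this nucleation, before drawing conclusions about cytosol.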